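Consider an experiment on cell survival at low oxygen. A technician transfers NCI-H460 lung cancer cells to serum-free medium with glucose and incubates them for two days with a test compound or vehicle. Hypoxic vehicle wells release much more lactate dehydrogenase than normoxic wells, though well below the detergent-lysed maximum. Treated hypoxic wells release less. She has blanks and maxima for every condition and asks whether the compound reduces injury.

Omitting serum is a concern in dividing neuroblastoma cells with glucose available, where it can prevent hypoxic damage, probably by lowering the ATP cost of protein synthesis. That observation comes from one line and does not hold everywhere, so check neuronal lines with and without serum.

NCI-H460 is non-neuronal, and cutting serum increases its hypoxic death. These controls already show clear, partial injury, so the ordinary comparison stands. Compute 100 × (sample − blank)/(maximum − blank) and compare treatments across independent experiments. Consistently lower release supports protection under these conditions.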